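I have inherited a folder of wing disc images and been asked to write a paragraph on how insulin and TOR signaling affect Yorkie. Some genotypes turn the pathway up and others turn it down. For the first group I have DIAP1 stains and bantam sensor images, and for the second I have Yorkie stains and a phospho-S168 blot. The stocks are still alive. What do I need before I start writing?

Nothing here measures transcription, and that is my main gap. High TOR can lower DIAP1 and bantam without detectably touching Yorkie. Both prevent apoptosis, so they could fall together for another reason. Low TOR can leave Yorkie nuclear and less phosphorylated while it binds and activates targets less.

So I will first cross in fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, validating each with Yorkie knockdown. I will include 29°C, because ex-lacZ can overlook inhibition at 25°C. Less DIAP1 protein with steady reporters would suggest a bypass.

If results clash, I need ChIP on 150–200 discs per genotype, with IgG, unrelated-locus and knockdown controls. Inhibiting TOR throughout grown discs for the last 8–10 hours should supply the tissue. I will also check high-TOR discs for active caspase and restore DIAP1 or bantam, at levels harmless alone, to expose hidden growth.

These patterns have limited support, and the unproductive nuclear buildup seems confined to the pouch, so I will score regions separately. My paragraph will say Yorkie activity fell only if the reporters do.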